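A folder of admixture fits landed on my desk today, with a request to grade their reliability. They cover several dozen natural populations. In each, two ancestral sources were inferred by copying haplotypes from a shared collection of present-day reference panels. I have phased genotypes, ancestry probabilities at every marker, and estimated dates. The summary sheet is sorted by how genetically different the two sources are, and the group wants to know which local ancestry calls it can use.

The order of that sheet may tell me almost nothing. Nobody sampled the sources, so the model can distinguish them only if they relate differently to the donors. Two distant sources will still blur together if each panel is equally close to both. What I mainly need is that panel contrast, Rst.

First, I'll give each segment to its most probable ancestry to build partial genomes for sources a and b. Fits with next to nothing in the minor source go aside, as their Fst would be meaningless.

Second, I need Fst, or F, between the sources and from each source to every panel p. Sample sizes shift along these patchy genomes, so I'll use Weir–Cockerham with counts for each site, dividing the summed numerators by the summed denominators.

Third comes the average over panels: Rst = mean of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]). An equidistant panel contributes zero.

Fourth, I'll get expected accuracy from the haploid probabilities X at G positions, as [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G]. Diploids need X = X₁ + X₂ and an extra 2ΣX₁X₂ in the denominator.

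Fifth, I'll read the three numbers side by side. Poor accuracy and low Rst point to the panels, particularly when the sources are far apart. Poor accuracy despite high Rst makes me think of old mixing or a very small minor share.

There is no accepted threshold, but the shared panels let me rank by Rst. At the bottom, I'll see whether both sources have the same nearest panel and obtain independent dates, however tight the bootstrap intervals look.

My grades must stay provisional. The evidence for Rst is narrow, and it leaves most variation in expected accuracy unexplained. Expected accuracy also tends to flatter fits with poor donors, so I'll measure that optimism by simulating mixtures with their true sources left out of the panels.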